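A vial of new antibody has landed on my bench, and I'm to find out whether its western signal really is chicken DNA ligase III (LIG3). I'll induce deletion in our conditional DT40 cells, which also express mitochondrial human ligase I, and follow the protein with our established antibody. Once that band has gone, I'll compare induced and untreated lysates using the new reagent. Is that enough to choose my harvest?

Waiting for this band to vanish causes trouble in repair experiments on unrescued conditional DT40 cells. There, extract ligation collapses by days 2 to 3 with the band still present, and apoptosis arrives around day 4. For that job I'd go by activity and measure repair on days 3 to 3.5, comparing blot and joining in the same extracts because labs' results disagree.

My question, though, is only whether an antibody recognizes a protein on a membrane. Any remaining LIG3 counts as antigen, whether or not it could seal DNA. Whatever separates band from activity, the band is the thing I need gone. These cells also carry a mitochondrial ligase that keeps them alive after deletion, so I can afford to wait.

I'll add 4-hydroxytamoxifen, passage an untreated flask alongside, and sample both for westerns. When the established antibody shows an empty lane, I'll harvest, load equal protein with a loading control, and accept the new antibody's band as LIG3 if it runs at the right size and appears only in untreated lysate.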